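Can longer treatment achieve less? In infected cultures, a drug that stops cell compartments acidifying may leave virus yield untouched when present all along, although a late addition lowers it steeply. The cells possibly adjust, but that is unproven. A strong acute response evidently needn't predict a sustained one.

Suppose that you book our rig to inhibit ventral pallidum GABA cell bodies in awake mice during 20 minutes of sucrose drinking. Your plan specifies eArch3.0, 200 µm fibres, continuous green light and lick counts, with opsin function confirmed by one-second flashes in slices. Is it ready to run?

Your flashes correspond to the sudden addition, and your session to the drug left in. Whatever the mechanism, the first could succeed while the second does little, and unchanged licking would wrongly suggest that these neurons don't matter.

Our suspicion comes from VTA GABA neurons, where eArch3.0 inhibition can diminish within a minute but eNpHR3.0 can stay effective for 30. The difference is unexplained, varies among labs, and may not extend to the pallidum.

Before booking the cohort, pilot eNpHR3.0 alongside Arch at about 10 mW. Record firing in awake mice for all 20 minutes, against drinking without light, in bins of seconds and then minutes. Adopt an opsin only if its suppression remains about as deep at the end as at the start.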